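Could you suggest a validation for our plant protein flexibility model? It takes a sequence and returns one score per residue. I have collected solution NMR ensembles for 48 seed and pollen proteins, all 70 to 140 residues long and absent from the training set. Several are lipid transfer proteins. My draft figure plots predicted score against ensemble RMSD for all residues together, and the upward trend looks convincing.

That trend would appear if your model only recognized loops, because they tend to vary more than helices and strands even in well-ordered proteins. Build the figure around whether you outperform that simple knowledge.

Predict secondary structure with PSIPRED and write 3 for coil, 2 for strand and 1 for helix. Avoid assignments from the deposited coordinates, which your model never sees. For the target, superpose each ensemble in sliding ten-residue windows and average every residue's RMSD across its windows.

Within each protein, correlate both sets of scores with the target by Spearman's method, giving ties their average rank. Plot one correlation against the other, and report both medians, the median paired difference and a Wilcoxon signed-rank test. This test decides your claim, since a higher median can arise by chance.

For perspective, score CABSflex started from one conformer per protein. Even with a structure, expect around 0.7, so 0.6 from sequence is very good. Inspect strongly negative cases for disulfides, which are characteristic of lipid transfer proteins and can restrain loops.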